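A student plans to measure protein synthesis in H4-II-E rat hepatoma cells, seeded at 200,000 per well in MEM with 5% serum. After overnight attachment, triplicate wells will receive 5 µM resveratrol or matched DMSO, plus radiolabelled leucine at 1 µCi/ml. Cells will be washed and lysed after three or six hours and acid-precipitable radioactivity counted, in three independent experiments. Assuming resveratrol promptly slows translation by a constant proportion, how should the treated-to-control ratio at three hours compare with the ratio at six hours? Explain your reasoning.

The cells meet resveratrol and labelled leucine together. Leucine exchanges with the intracellular pool within minutes, so any initial lag is small against three hours. MEM supplies roughly 0.4 mM leucine, far more than this number of cells will consume in six hours, so the label's specific activity stays nearly constant and both groups keep accumulating radioactive protein.

Some new protein is degraded during labelling, but this removes a similar fraction in both groups and largely cancels in the ratio. Hepatoma cells can also conjugate resveratrol, which could weaken its effect later, but that would be a departure from the stated assumption of constant inhibition. Six hours is too short for a modest growth difference to alter cell numbers much.

If control cells incorporate label at rate r and treated cells at a fraction f of that rate, the counts after time t are rt and frt. Their ratio is f regardless of time.

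The treated-to-control ratio should therefore be about the same at three and six hours. For example, 30% inhibition gives about 0.7 at both times, while the counts in each group, and the absolute gap between them, roughly double.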